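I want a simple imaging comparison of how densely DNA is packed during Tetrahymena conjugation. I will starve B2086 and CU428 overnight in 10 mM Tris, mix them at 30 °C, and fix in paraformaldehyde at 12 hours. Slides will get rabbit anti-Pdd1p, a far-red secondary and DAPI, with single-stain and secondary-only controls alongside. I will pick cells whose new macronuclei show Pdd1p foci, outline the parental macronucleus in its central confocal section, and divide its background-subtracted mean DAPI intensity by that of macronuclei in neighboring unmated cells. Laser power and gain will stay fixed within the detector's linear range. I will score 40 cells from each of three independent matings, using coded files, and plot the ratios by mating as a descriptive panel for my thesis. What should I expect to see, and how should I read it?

By 12 hours I expect a small, round, bright parental macronucleus, usually toward the posterior, beside two larger, paler new macronuclei carrying Pdd1p. Many ratios should exceed one, though I can't confidently say by how much.

Mean DAPI intensity works as a measure of packing when a nucleus keeps its DNA and only changes volume. This nucleus is being destroyed. By selecting cells with Pdd1p foci, I am choosing a late stage, when the parental macronucleus has condensed and its DNA is probably already being cut and removed. Shrinkage raises the signal while digestion lowers it, so a nucleus with a quarter of its volume and a quarter of its DNA would score about one, as though nothing had happened. The risk is that I read a dim nucleus as loosely packed when it is partly digested. Any that have vanished will also escape scoring.

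Acidification of the dying nucleus worries me less, since fixation and permeabilization should collapse the pH gradient. Far-red bleed-through into DAPI is unlikely, and my single stains would reveal it. Neighboring unmated cells share the starvation, fixation and staining, so they make a fair reference. None of these controls, however, separates compaction from DNA loss, and slight timing differences could shift a whole mating's ratios.

I'll keep the experiment as planned, label the axis "relative mean DAPI intensity," and also plot each ratio against the area of the outline I have already drawn. Small, bright nuclei will be consistent with condensation, while small, dim ones will suggest advanced digestion. With the three mating medians as my replicates, the legend will say that the panel shows the concentration of stainable DNA remaining in degenerating parental macronuclei, which may understate how far they have compacted.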